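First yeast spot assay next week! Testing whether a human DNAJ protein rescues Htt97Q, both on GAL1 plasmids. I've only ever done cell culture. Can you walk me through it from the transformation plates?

You'll grow the cells with both genes off, then spot dilutions onto galactose to induce them and glucose to check loading. Allow about a week. You need 97Q and a 25Q control, each with either empty vector or your DNAJ, plus ideally 97Q with Sis1 as a positive control. Confirm that your strain carries the Rnq1 prion, which polyQ toxicity depends on.

Pick three colonies per combination as replicates, streak onto selective glucose plates, and grow for two days at 30°C. Use dropout medium selecting for both plasmids throughout. Meanwhile, pour plates with 2% glucose or 2% galactose, adding filter-sterilised sugar after autoclaving. Leave them at room temperature for two days, since spots run on wet agar. A clean bench is fine for all this.

Inoculate 3 ml of selective 2% raffinose medium and shake overnight at 30°C. Raffinose lifts glucose repression without inducing. Next morning, dilute to OD600 0.2 and grow to about 0.5 to 0.8, allowing five to seven hours. If growth in raffinose is poor, use glucose and wash once in water, accepting slower induction. Also grow part of each culture overnight in selective 2% galactose, to spot the same way next day. Because 97Q aggregates within hours, a slow suppressor can give only scattered colonies without this preinduction.

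Adjust every culture to OD 0.5 and put 200 µl in the first column of a 96-well plate. Make five fivefold dilutions, moving 40 µl into 160 µl of sterile water with fresh tips. Yeast settles quickly, so mix before every transfer. Spot 4 µl onto both plates with a multichannel, using a paper grid underneath and keeping controls on every plate. Let the spots dry, then incubate inverted at 30°C.

Photograph glucose at two days and galactose at three and four. Glucose rows should match, though preinduced ones may not, as 97Q kills cells during preculture. On galactose, 97Q with empty vector should grow much worse than 25Q, and rescue means growth further along the series than identically treated empty vector in all three replicates. Count scattered colonies too, since a consistent excess over empty vector supports rescue. The 25Q plus DNAJ row reveals whether the chaperone itself is toxic. Finally, blot both proteins after six hours in galactose, to check that the DNAJ is made and Htt expression hasn't dropped. Rescue only after preinduction may reflect prion loss, so confirm it with fresh transformants and check whether Rnq1 has become soluble.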